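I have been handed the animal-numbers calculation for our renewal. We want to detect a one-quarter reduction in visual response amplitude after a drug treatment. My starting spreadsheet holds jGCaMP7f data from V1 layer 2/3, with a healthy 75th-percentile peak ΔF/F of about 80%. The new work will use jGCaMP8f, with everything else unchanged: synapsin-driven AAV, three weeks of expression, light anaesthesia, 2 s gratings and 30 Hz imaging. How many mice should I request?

I need the control mean before I can state the effect. It is tempting to enter 80%, or more, since jGCaMP8f gives a bigger single-spike signal. But my score is a peak during a spike train, sampled every 33 ms. Short peaks get missed, and a quicker, more linear indicator probably builds up less. For this protocol I should expect about 0.4 times the jGCaMP7f amplitude. With jGCaMP8m it would be about 0.85, and with jGCaMP8s about 1.9.

First, I will check that the spreadsheet is comparable: five trials, consistent cell inclusion, 0.7 times neuropil subtracted, (F − F0)/F0 using the 0.7 s before onset, and peaks at each cell's preferred stimulus.

Second comes the big correction. Controls should sit near 80% × 0.4 = 32%, so a one-quarter reduction is about 8 percentage points. Planning for 20 points could leave us badly underpowered.

Third, I will drop any inherited ΔF/F floor, which would remove real responders, and require an evoked increase by one-way ANOVA at P < 0.01. Decay fits will additionally need a trial-averaged peak four standard deviations above baseline. I won't borrow responsive fractions from another indicator either.

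Fourth, I need the between-mouse standard deviation, s, and normal limits from healthy jGCaMP8f pilot animals. The ratio is thinly supported and supplies no spread, so the pilot must check my centre too. For 80% power at two-sided 5% significance, I then need roughly 16 × (s/8)² mice per group, with s in percentage points.

Fifth, I will image a narrow pilot field near 120 Hz, keep every fourth frame and compare peaks, doing likewise for blanks because noise inflates maxima. I can't promise that faster scanning restores the old amplitude. If we change frame rate or stimulus, use awake mice or switch to time-averaged scores, I must remeasure the ratio and recalculate.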